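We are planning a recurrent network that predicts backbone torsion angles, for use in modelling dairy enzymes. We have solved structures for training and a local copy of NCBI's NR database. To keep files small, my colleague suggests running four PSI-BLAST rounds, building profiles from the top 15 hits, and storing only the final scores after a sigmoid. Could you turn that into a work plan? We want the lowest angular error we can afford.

The 15-hit limit on NR stands out, along with keeping only round 4. In SecNet, a convolutional predictor of eight-state secondary structure, that limit costs nearly three percentage points with NR. SecNet also scores almost two points lower on round 3 than on rounds 1 and 2 stacked, and lower still on round 4 alone. The sigmoid costs it a smaller amount, about half a point.

Those effects aren't established for recurrent torsion models, and labs differ in what they find. If they carry over, your colleague's files would lock in avoidable error, so run a pilot before discarding anything.

1. Set aside final test proteins with less than 25% sequence identity to your training and validation proteins. Draw the pilot from the latter two groups.
2. Search without the 15-hit limit, using `-num_iterations 4 -save_each_pssm -save_pssm_after_last_round` and `-out_ascii_pssm`. A reasonable inclusion E-value is 0.001. Three rounds would normally suffice, but the fourth lets you assess your colleague's choice.
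3. Make sure that each round's hits yield a profile file. Fill in for rounds after convergence with the last available profile.
4. Extract the 20 log-odds columns, ignoring the percentages. Prepare round 1, round 3, round 4, and a 40-column input joining rounds 1 and 2. Make raw and sigmoid versions of each, holding your other features constant.
5. Train every version with a few seeds. Calculate angular error on one shared validation set, taking the shorter way around the circle.
6. Resample validation proteins with replacement, using identical draws for all versions, to put intervals on the differences. Grow the pilot if those intervals could hide an improvement you would want.

If raw early profiles come out clearly ahead, build the full dataset with two rounds and store both. If a later round or the sigmoid wins, keep that choice. Where performance is level, go with whatever takes less computing.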